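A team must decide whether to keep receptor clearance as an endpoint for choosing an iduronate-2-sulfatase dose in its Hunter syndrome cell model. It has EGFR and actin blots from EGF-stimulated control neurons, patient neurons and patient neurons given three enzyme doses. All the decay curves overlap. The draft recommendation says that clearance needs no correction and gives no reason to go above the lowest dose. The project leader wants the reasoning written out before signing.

Begin with what produces a band. A receptor contributes signal until it has been internalized, sorted, delivered to lysosomes and digested. Ignoring recycling and new synthesis, its average lifetime after stimulation is:

T = uptake time + sorting and delivery time + digestion time.

These terms depend on the receptor and the cell's developmental stage. Suppose disease adds a delay D(receptor, stage), and a given dose removes a fraction f. The treated lifetime is T + (1 − f)D, so the visible benefit is fD.

Overlapping control and patient curves suggest that D(EGFR, neuron) is near zero. Then fD is near zero whether the dose works perfectly or does nothing. More replicates cannot make this endpoint rank doses.

Nothing forces D to be zero for other cargo. The coxsackievirus and adenovirus receptor (CAR) enters through lipid rafts, and storage disease neurons can retain it while clearing EGFR. Enzyme can correct this, and progenitors may show no delay at all. The experiment must therefore vary both receptor and stage.

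1. Assay EGFR and CAR in control, untreated and dosed neurons, with progenitors alongside.
2. Give uptake a common starting time. Bind EGF or recombinant canine adenovirus type 2 fiber knob in separate wells at 200 ng/mL for 15 minutes at 4°C, then switch to ligand-free medium at 37°C.
3. Sample EGFR at 0, 0.5, 4 and 24 hours and CAR at 0, 0.5 and 2 hours, adjusting until control neurons clearly lose each.
4. Compute R = 100 × (receptor/actin at time t) ÷ (receptor/actin at baseline).
5. Wherever untreated R clearly exceeds control R, compare doses by the fraction of the gap closed: (R untreated − R treated) ÷ (R untreated − R control).
6. Use surface labeling, LAMP1 staining and a lysosomal inhibitor to investigate which term grew, since blots merge them.

Support for the CAR pattern is narrow, and Hunter neurons may differ. Hold the recommendation until this test shows whether there is a gap to close.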